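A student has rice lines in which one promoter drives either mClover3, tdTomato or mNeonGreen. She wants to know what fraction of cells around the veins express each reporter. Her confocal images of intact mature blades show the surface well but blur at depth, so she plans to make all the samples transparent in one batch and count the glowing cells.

**Why could a shared preparation mislead her?**

Survival in ClearSee depends on the protein and its fixation. An underfixed blade can turn transparent yet lose fluorescence, so positive cells go uncounted.

**How should she treat each line?**

The mClover3 leaves need two or three adaxial razor scrapes, followed by three hours of fixation. For tdTomato, as for mTurquoise2 and mKOκ, 1.5 hours suffices. She should image mNeonGreen alive, since neither scraping nor overnight fixation preserves it adequately.

She should fix 5 mm pieces in fresh 4% formaldehyde with 0.1% Silwet L-77 under vacuum at room temperature, cycling the vacuum five times initially and then every 15 minutes. After two one-minute washes in phosphate-buffered saline, they spend four days to four weeks in ClearSee, depending on age, with changes every one to three days.

**How can she tell whether it worked?**

These timings rest on limited qualitative evidence, so she should first compare live scraped, freshly fixed and cleared pieces of one positive leaf at equal settings and depth. Shallow cells that dim after clearing indicate loss, which wild type cannot reveal.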